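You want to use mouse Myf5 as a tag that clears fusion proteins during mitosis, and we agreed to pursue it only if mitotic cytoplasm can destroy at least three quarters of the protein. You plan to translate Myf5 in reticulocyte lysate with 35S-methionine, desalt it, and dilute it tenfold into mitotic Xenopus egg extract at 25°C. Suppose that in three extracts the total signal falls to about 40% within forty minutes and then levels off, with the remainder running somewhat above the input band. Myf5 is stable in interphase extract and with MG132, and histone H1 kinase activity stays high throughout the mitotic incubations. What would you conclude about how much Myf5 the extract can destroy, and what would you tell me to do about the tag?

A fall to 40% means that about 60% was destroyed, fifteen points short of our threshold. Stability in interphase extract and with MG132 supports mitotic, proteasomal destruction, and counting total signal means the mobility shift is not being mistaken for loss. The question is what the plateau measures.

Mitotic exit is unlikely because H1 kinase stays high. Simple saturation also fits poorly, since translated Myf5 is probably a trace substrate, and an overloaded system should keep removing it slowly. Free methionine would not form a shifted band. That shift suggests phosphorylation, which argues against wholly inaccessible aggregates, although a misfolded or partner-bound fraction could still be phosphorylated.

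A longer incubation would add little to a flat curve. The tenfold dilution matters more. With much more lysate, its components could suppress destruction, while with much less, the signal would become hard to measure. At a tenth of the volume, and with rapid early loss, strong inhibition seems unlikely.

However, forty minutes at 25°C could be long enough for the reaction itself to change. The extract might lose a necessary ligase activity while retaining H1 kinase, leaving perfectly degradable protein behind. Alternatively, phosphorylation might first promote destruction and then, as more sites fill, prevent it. That second explanation accounts for both the shift and the plateau, but must the extract have filled all those sites? Myf5 meets rabbit kinases during translation, well before it meets frog ones. Dilution weakens the lysate's enzymes but cannot undo what they have already done. A shift above the input tells me only that more was added, and leaves the starting state unknown.

Protein that entered with several sites filled could pass quickly through the vulnerable stage and become protected. The 40% remainder would then partly reflect how we made the substrate. This remains a possibility until we vary that starting state, which fresh extract alone would not do.

I would conclude that the extract can destroy at least 60% and quite possibly more, so defer the verdict on the tag. Repeat the time course with untreated Myf5 beside Myf5 stripped of phosphate by immobilised alkaline phosphatase. Spin out the beads first, because carried-over enzyme would alter the extract, and keep the lysate fraction equal. Judge the three-quarters rule on the stripped sample, counting every band. I think a smaller remainder is more likely than not, but only the measurement can say whether it falls to a quarter.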